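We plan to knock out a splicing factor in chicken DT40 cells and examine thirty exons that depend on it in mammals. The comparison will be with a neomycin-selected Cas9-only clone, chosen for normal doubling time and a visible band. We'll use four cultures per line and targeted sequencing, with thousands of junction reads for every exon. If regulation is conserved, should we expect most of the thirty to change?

The usual fear is thin coverage of the junctions, but thousands of reads per exon takes care of that. What limits my prediction is that your baseline is itself the product of a demanding procedure, with nothing untreated beside it. Whenever such a procedure acts in the same direction as the treatment, you measure only the remainder. Researchers infusing the brainstems of narcoleptic mice face this: surgery plus vehicle removes most of the animals' sudden behavioural arrests, so a drug that prevents them would have little to show.

For you, the procedure is selection and cloning, and the remainder is whatever factor the control still makes. With a fifth of the normal amount, you would see a fifth of a linear response, and possibly nothing at an exon with a threshold. You could get a handful of hits and wrongly announce that birds regulate the others differently.

Expect widespread change only if your control has roughly normal expression. Growth and a band don't establish that, because Cas9-selected controls can keep the protein's essential function at far below parental levels. This is known from a single mammalian line, so it may not happen in DT40. To find out, quantify several control clones on the same membrane as serially diluted parental lysate. Take forward those that match the parent, and measure all thirty exons in parental cells before calling any unresponsive.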